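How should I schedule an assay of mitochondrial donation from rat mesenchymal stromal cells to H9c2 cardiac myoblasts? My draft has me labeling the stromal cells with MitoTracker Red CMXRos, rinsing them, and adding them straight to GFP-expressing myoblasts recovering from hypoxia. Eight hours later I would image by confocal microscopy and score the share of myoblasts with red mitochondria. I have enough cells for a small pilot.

Use the pilot to test for dye carryover, and try a 24-hour dye-free rest for the donors as your first remedy. Freshly labeled cells can hand MitoTracker to recipients passively. If yours do, myoblasts with their own mitochondria stained red would be scored as having received a donation.

Prepare labeled, well-washed stromal cells rested for 1 hour and for 24 hours, plus an unlabeled set. Give each fresh medium for eight hours, then filter it and apply it to myoblasts treated as in the real assay. Image all three groups at your normal settings.

Signal above the unlabeled control in the 1-hour group alone means that you should label a day ahead. Signal in the 24-hour group calls for trying a lower dose, a longer washout or a genetic marker. If both match the control, a short rest may be enough.

Medium alone cannot expose dye that travels through cell contacts. Run the assay on the schedule your pilot supports, and repeat the decisive comparison using donors with a mitochondrially targeted red fluorescent protein.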